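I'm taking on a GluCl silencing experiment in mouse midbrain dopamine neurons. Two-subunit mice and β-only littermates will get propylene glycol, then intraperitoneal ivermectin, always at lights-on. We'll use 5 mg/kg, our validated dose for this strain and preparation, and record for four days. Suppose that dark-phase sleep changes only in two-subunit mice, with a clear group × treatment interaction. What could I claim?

Circadian timing won't explain it, as the injection hour is fixed. I am, however, judging cells by a drug response, and a drug with its own route to the outcome can fake a role for its target. Ivermectin can do that at 10 mg/kg, increasing waking and reducing NREM and REM sleep as though sleep-promoting cells had been silenced.

That mistake requires a drug effect left in the comparison. We're at 5 mg/kg, inside the apparently narrow window between that artifact and an ineffective 2.5, and the littermates get the same drug without a working channel. I'd take the result at face value and report that silencing these neurons changes dark-phase sleep, giving the interaction's size and confidence interval.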